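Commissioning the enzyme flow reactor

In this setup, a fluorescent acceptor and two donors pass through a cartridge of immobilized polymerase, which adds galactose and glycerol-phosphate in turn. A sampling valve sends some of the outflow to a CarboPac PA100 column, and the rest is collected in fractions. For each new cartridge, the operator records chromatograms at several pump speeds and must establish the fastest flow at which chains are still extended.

1. Judge fast-flow fractions by gel electrophoresis. Brief contact favors short chains, where galactose reduces retention about as much as glycerol-phosphate increases it. Five or more repeats can therefore be added with hardly any movement of the peak.
2. Run known short products on a 25% polyacrylamide gel and on the column. This checks gel resolution and maps what the column misses, which is established only for one polymer family and column type.
3. Collect controls that bypass the cartridge, omit acceptor or contain one donor. These identify starting material, unprimed polymer and single transfers. Use soluble wild-type enzyme as the positive control.
4. Combine equal volumes of quenched fraction and 2 M sucrose, and load beside unreacted acceptor to provide a mobility reference.
5. Scan for fluorescence, then apply Alcian blue and silver. The stain alone may overlook the smallest products.
6. Report the fastest flow giving an acceptor-dependent ladder or smear unlike the bypass and one-donor lanes. Rely on the online trace only for single transfers or longer polymers, which do shift.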